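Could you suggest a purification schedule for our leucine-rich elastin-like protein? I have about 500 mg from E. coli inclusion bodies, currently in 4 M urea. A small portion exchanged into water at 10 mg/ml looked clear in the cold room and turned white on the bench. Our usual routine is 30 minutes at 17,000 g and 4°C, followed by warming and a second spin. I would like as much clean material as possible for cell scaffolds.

The natural first move is to keep the urea for solubility and run your usual spins. However, 4 M urea can suppress the transition even at 50°C, leaving you nothing to collect. Work in water and cut the cold spin instead. If your protein is only beginning to aggregate at 4°C, most will remain in the liquid, though more is lost the longer you centrifuge.

1. Examine your water sample by dynamic light scattering at the intended concentration, climbing from 0°C in 2°C increments. Use the size trend to find where aggregation begins and ends, since appearance misses the onset. Short spins are unlikely to help if it is already complete at 4°C.
2. Salt the batch out of urea with the minimum effective ammonium sulfate concentration. Try 0.4 M.
3. Take up each gram of pellet in about 7.5 ml of cold water.
4. Give aliquots 2, 5, 10, 20 or 30 minutes at your usual cold settings, and check whether they warmed. Measure your band in both fractions by densitometry, adjusting for dilution and volume. The pellet's share of the total is your loss.
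5. Use 2 minutes for the batch unless contaminants require longer. This is the key choice for recovery. Input × (1 − loss) provisionally gives you about 400 mg after a brief spin, against 325 mg after half an hour. That forecast is borrowed from one construct, so trust your aliquots over it.
6. Stand the supernatant at room temperature for 30 minutes, then centrifuge for 20 minutes at 25°C.
7. Redissolve the pellet cold. Check purity on a gel and nucleic acid by A260/A280.

Stopping after salt precipitation can give roughly half again as much product, but expect only around 60% purity and more nucleic acid, which may not suit your scaffolds.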